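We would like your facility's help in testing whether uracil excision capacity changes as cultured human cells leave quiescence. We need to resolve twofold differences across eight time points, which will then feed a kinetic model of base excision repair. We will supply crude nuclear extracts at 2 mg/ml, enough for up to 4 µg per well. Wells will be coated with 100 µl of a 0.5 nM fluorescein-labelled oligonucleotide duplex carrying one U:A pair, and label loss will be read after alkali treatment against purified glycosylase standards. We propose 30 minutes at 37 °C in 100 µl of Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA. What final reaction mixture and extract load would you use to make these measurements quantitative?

What must hold for my standards to be valid? A given amount of glycosylase must release as much label in extract as it does in clean buffer.

Could nucleases mimic excision? I doubt it, because 2 mM EDTA suppresses magnesium-dependent nucleases while sparing uracil glycosylases. Could varying AP endonuclease matter? No, because alkali cleaves the abasic site. Is U:A suitable? Yes, although I would interpret the result mainly as UNG activity.

What else does the extract bring that my standards lack? It brings abundant DNA-binding proteins, and there is very little DNA to occupy them. Each well holds at most 100 µl × 0.5 nM = 50 fmol of duplex. Assuming an average protein mass of 50 kDa, the full load is 4 µg ÷ 50,000 g/mol = 80 pmol. If just one protein in a thousand bound DNA tightly, that would be 80 fmol, more than the substrate. Neither BSA nor 100 mM salt reliably prevents this. I therefore see a risk that the substrate is masked, perhaps differently as cells leave quiescence, while the standard curve looks perfect.

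Would dilution suffice? It might, but it could put the quiescent samples below detection. Unlabelled competitor DNA should divert the binding proteins. It may also slow the glycosylase, so I would keep it modest and include it in the standards.

What would I use, then? I would run 100 µl of Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT, 0.1 mg/ml BSA and 10 µg/ml sheared, uracil-free carrier DNA with 1 µg of extract, for 30 minutes at 37 °C.

How sure am I? I am fairly confident of twofold resolution, but less sure of the exact loads. I would first confirm proportionality with twofold dilutions from 4 to 0.25 µg of quiescent and late extracts, adjusting the common load if needed. I would also require near-complete recovery of a purified glycosylase spike at each time point.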